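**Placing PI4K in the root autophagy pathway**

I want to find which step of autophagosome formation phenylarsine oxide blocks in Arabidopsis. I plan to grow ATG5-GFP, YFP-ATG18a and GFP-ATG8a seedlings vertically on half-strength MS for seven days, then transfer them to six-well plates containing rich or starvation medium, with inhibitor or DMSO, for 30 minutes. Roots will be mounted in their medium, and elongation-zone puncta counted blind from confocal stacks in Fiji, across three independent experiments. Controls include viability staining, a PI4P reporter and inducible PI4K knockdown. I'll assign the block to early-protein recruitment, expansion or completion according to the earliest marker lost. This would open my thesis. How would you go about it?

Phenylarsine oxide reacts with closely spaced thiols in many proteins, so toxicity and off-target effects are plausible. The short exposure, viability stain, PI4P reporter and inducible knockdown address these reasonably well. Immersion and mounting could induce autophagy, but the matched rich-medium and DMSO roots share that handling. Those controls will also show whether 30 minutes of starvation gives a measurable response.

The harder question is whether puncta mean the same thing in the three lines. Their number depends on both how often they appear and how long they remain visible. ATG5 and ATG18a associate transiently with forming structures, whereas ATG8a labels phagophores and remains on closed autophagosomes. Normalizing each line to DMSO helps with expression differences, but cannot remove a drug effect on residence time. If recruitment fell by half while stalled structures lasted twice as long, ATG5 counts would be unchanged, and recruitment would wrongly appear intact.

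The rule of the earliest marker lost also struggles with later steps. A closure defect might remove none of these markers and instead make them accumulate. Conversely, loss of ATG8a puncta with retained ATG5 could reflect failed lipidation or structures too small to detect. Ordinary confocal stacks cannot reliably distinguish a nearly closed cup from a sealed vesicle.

Persistent puncta should therefore be reported without assigning a precise step. But does the detection limit also undermine the apparently simple outcome, in which the early puncta disappear? ATG5 and ATG18a are visible as spots only where many molecules cluster. If the drug lets them bind but stops the membranes from assembling or growing, they could sit on many small structures, none brighter than the background. The root would look the same as one in which recruitment had failed, and the rule would place the block too early. Neither time-lapse imaging nor the specificity controls can separate these states, so membrane binding needs a measurement that does not depend on clustering.

The imaging should go ahead with two additions, using the same lines, dose and 30-minute treatment. Separate detergent-free root lysates into soluble and membrane fractions by ultracentrifugation, and immunoblot these and the total lysate for ATG5 and ATG18a, checking separation with PIP2;7 and UGPase. Also resolve lipidated ATG8 on a 6 M urea gel, using an atg5 mutant to identify the band. Loss of early proteins from the pellet at steady totals would support defective recruitment or retention. Their persistence with reduced lipidation would suggest a block after membrane association, although a crude pellet cannot show which membrane holds them.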